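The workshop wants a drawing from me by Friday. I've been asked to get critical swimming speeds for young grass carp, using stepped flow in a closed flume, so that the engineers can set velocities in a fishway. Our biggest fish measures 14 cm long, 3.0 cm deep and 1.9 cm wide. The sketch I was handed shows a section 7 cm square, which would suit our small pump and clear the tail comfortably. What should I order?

My fish's cross-section is π × 3.0 × 1.9 / 4 = 4.48 cm², so it would block 9% of the sketched section. That passes the customary 10% rule, yet I could lose nearly a quarter of the speed, even with the tail clear. The usual correction would return only about a fifth of that loss.

I'll aim for 2% instead: √(4.48/0.02) means 15 cm square, and four body lengths means 56 cm long. A 10 cm side would get me under 5%, but that limit is unproven, and I'd have to check it against the wider section.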